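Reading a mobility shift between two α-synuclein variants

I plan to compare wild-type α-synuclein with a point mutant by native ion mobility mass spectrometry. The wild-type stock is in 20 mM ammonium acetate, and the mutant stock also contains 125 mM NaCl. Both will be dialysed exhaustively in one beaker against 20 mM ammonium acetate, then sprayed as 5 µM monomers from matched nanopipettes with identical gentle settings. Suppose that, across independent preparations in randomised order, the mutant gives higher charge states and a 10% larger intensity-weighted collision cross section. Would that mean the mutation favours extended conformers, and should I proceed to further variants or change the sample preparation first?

Our first worry is the salt, because only the mutant starts with it, and randomising the run order cannot remove a difference tied to the stock. Sodium chloride can alter both the protein's ensemble and its electrospray behaviour. But we are dialysing exhaustively in one beaker, so both samples approach the same final composition. Sodium binds weakly and exchanges quickly, and any trace remaining in the bath is shared. Another desalting step would have nothing distinctive to remove.

Could the mutant remember the salt after it has gone? A disordered monomer rearranges far faster than dialysis proceeds, so we would need something persistent, such as aggregation. That could lower the available monomer concentration, but we are comparing monomers at a matched 5 µM, and it gives us little reason to expect a reproducible extension. Tip variation and instrument drift are also poor explanations, given matched emitters, identical gentle settings and independent preparations in random order.

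We should think harder about what the two readouts mean. Extended chains tend to acquire more charge, and more highly charged ions expand through Coulomb repulsion, so the higher charge and larger weighted cross section are largely one observation. A substitution that changes an ionisable residue could nudge charging directly, although a 10% shift in the weighted average suggests a substantial redistribution between compact and extended populations. The mobility profiles at each shared charge state, which we will already have, show where that redistribution lies. Even so, the percentage describes gas-phase ions and need not equal the expansion in solution.

We should proceed to further variants with the preparation unchanged. We can be confident that the original salt difference would not explain the shift, and reasonably confident that the mutation favours extended conformers under these conditions, with the 10% reported as a gas-phase measurement.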